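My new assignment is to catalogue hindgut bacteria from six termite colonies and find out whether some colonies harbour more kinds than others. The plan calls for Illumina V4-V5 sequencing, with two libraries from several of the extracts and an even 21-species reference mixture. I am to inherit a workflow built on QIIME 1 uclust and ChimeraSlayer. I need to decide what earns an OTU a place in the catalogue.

These reads will come from real templates, plus PCR chimeras, sequencing errors and stray DNA. My inherited workflow can turn such reads into several times too many mock OTUs, even after modest filtering. But genuine members can yield few reads too, so squeezing the count to 21 could throw them out.

I'll begin by dropping singletons and doubletons, then OTUs under 0.005% of all reads. That's a practical default, though I can't claim it is more accurate than a mock-tuned threshold. I'll tick off all 21 species. Should the mixture stay several-fold too rich, I'll look for chimeras and contaminants and move to UPARSE, which usually leaves a dozen or so extras at most. Changing the pipeline is where I stand to gain most.

Afterwards I'll test thresholds either side of 0.005% on the mixture and paired libraries, with colony names concealed. I'll go lower if I lose known species or repeatable sequences that aren't chimeras, contaminants or error variants. Colony differences must withstand rarefying and threshold changes. The catalogue gets the modest filter unless the hindgut pairs support a tougher one.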